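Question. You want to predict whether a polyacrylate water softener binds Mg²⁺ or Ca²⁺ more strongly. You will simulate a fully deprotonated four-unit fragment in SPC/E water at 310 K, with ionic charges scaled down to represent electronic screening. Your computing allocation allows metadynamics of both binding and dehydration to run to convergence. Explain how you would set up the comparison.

Model answer. Slow water exchange around magnesium is the obvious concern, but the allocation covers it. What remains is that two different candidates need a setting usually chosen just once. A single value can suit one better, and the other's handicap then passes for weakness. In yeast cell-free protein synthesis, desalting the extract can reverse the ranking of two energy sources, probably by removing molecules that only one needs.

Here the setting is the scaling factor. With acetate, 0.80 describes Mg²⁺ acceptably but underbinds Ca²⁺, probably because calcium retains more charge when coordinated. The false magnesium preference is about 3 kJ/mol. Polyacrylate also binds through carboxylates, so I would suspect that its calcium uptake would be underrated.

I would therefore calibrate each ion against acetate, starting at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling the partner equally and keeping each box neutral. Once both standard binding free energies match experiment, I would run the fragment, claiming selectivity only if it clearly exceeds acetate's.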